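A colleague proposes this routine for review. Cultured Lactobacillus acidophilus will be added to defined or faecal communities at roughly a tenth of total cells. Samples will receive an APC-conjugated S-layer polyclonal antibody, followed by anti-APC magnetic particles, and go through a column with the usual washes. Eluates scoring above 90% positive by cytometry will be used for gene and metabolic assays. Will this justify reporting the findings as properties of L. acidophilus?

As written, it will not. The usual washes leave other live species in these eluates, however strongly the antibody favours L. acidophilus, and their genes and activities would be reported under its name. They are probably stuck to the target cells, though the beads, column or weak antibody binding could be responsible.

The main revision is a warm trypsin-EDTA treatment. Label as planned, remove excess antibody and bind the magnetic particles. Wash in magnetic separation buffer by centrifuging for 5 minutes at 13,000 × g. Replace the supernatant with 0.25% (w/v) trypsin-EDTA, resuspend, and incubate for 15 minutes at 37 °C. Only then load, wash and elute the column. This lowers carry-over, while the target keeps its signal and very little of it runs through. Adopt the treatment whole, because it changes the temperature and removes serum-containing buffer as well as adding trypsin.

The second revision concerns the acceptance rule. A faecal eluate can clear the proposed cytometry threshold and still be far from pure by sequencing. Keep cytometry, extend it to the flow-through, and add both plating and 16S sequencing of the eluate. MRS plates alone would overlook many gut organisms. Expect defined communities to yield nearly pure preparations, and faecal ones to improve but remain mixed.

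The proposed cultured inoculum and its abundance are within the range where the treatment works. Before extending the routine to scarce or native cells, another species, or different antibodies or beads, run treated and untreated halves of one labelled sample and compare purity and recovery. Use the same comparison for viability or surface proteins if the metabolic assays depend on them.

I recommend going ahead with both revisions. Attribute findings to L. acidophilus where the checks support a clean preparation, and report the others as results from an enriched mixture, with its composition stated.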